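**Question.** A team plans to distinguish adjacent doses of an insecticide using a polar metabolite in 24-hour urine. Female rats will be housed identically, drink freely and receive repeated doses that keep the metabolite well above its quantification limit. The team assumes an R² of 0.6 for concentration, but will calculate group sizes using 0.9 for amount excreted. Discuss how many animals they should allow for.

**Model answer.** Non-detects often erode power, but these doses keep the metabolite measurable.

The weak point is that the calculation counts on an untested adjustment removing three quarters of the unexplained variance. No adjustment can remove more than its target contributes, and one based on a measurement adds variance too.

The target here is dilution, which uniform conditions and full-day sampling have probably reduced already. Multiplying by volume leaves absorption, metabolism and recovery differences in place and introduces collection error. The experiment would be underpowered, and distinguishable doses might be declared alike.

Although evidence is limited, conversion in such rats can weaken most dose correlations in a mixed panel. A polar metabolite may gain about 0.01 to 0.06 in R², or lose. The team should therefore size groups from the within-group variance of concentration and the smallest difference that matters, allowing nothing for conversion. A pilot should record volumes, check for flattening at high doses and compare both measures by bootstrapping within groups. Numbers should fall only if that shows a convincing gain.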